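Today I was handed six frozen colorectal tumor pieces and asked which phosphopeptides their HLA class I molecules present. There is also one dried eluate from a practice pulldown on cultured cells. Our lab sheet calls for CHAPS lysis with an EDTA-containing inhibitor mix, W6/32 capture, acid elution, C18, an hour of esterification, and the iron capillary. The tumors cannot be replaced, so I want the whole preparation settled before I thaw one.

The C18 step worries me most. Hydrophilic peptides can wash through it, while detergent and polymers elute with the rest and suppress their signal. I will substitute a hydrophilic interaction (HILIC) tip.

1. I will lyse with EDTA-free inhibitors, 2 mM MgCl₂, and 100 U/mL Benzonase, since DNA can block the capillary and EDTA ties up magnesium. The dried eluate gets 5 U in 100 µL of 20 mM Tris, pH 8, with 2 mM MgCl₂ for an hour at 37 °C, although histones may remain.

2. I will spike each eluate with phosphopeptide standards to follow recovery and esterification.

3. I will pack 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å) over glass fiber at 350 × g. My binding solvent is 90% acetonitrile/20 mM ammonium formate, pH 3. The rinses are 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, followed by two equilibrations in binding solvent.

4. I will take up dried peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, load, and wash with 100 µL binding solvent. Elution takes two 100 µL portions of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins.

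5. I will screen an aliquot for polymer ladders, β2-microglobulin, and peptide abundance to decide how much to enrich.

6. I will dry that portion, then dry it twice from methanol. In the hood, it gets 80 µL anhydrous 3 M methanolic HCl for 15 minutes, drying, and a repeat. This keeps carboxylates off the iron, and an hour would add side products.

7. I will load Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid, and search with +14.0157 Da on Asp, Glu, and C-termini.

Support for switching is limited and concerns total peptides, so I will first split the practice eluate between HILIC and C18.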